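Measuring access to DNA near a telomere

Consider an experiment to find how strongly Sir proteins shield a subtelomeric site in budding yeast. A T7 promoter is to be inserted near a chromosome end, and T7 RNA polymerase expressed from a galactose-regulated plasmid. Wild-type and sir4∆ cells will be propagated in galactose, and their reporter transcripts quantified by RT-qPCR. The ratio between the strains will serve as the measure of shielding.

A small ratio from such cultures need not mean weak shielding. At HMR, abundant T7 polymerase is repressed about 200-fold two hours after induction, yet only about 2.5-fold during continuous growth in galactose. The cause is unknown. Whether telomeres show the same gap has not been established, so the experiment should include both growth regimes.

For timed induction, grow each strain in selective 2% raffinose to an OD600 of about 0.7. Remove an uninduced sample, add galactose to 2%, and maintain the density with galactose medium. Harvest at two hours, confirming that the sir4∆ signal is already strong. Harvest continuous cultures of the same strains at the same density.

Reverse-transcribe total RNA with random primers, normalize to ACT1, and calculate fold repression as sir4∆ divided by wild type. An undetectable wild-type signal gives a lower bound. Include polymerase-free controls, and check for equal polymerase induction by immunoblot.

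If the regimes agree, continuous growth is adequate for this telomere. If early repression is much stronger, adopt timed induction and state the time with each ratio.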